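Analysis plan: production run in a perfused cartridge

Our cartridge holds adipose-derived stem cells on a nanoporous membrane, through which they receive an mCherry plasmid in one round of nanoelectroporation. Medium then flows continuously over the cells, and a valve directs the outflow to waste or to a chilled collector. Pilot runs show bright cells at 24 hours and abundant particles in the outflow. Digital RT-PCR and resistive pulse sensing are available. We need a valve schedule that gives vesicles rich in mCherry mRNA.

The schedule will come from cargo and particle measurements that begin at the pulse. Waiting for bright cells could send the best material to waste. Vesicle mRNA can crest with cellular mRNA at about 8 hours, ahead of release at about 12, and then decline while expression and secretion remain strong. These times are not established for our cartridge.

1. Retain all outflow in 4-hour fractions through 32 hours, correcting for transit time. Run untreated and buffer-pulsed cartridges too, since poration alone raises particle output.
2. Purify small vesicles by size exclusion and determine total particles, N, per fraction.
3. Determine total copies, M, in DNase-treated RNA, calibrating with synthetic mRNA. Check any early peak with reactions lacking reverse transcriptase.
4. Plot M/N by fraction, then yield, ΣM, and pooled loading, ΣM/ΣN, by closing time.
5. Switch to waste when fractions contribute many particles but little transcript.

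We will provisionally collect from 0 to 16 hours and evaluate closing at 8–12 hours for richer vesicles. The final pool must contain full-length mRNA and produce mCherry in recipient cells.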